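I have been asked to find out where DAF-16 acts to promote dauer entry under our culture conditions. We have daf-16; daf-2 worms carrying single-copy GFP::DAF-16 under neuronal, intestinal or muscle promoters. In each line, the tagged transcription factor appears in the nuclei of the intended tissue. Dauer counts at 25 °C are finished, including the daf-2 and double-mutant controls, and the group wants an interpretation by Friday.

Could the protein be working outside the cells that make it? That would worry me with a proprotein convertase, which can sometimes rescue from tissues lacking its substrates, possibly through secretion. Findings there are mixed, so I would check by tissue-specific removal. But DAF-16 is a transcription factor, and I can see it in the intended nuclei. I will compare each line with the two controls as usual and report which tissues suffice. Any signal to the rest of the animal lies downstream of DAF-16 acting in those cells.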